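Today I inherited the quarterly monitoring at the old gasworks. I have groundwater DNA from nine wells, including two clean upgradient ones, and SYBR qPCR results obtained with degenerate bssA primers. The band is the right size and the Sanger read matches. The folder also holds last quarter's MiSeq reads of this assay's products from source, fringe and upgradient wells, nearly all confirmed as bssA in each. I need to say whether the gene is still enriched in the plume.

My first question is whether the fluorescence represents bssA. Degenerate primers can copy unrelated genes from groundwater DNA, and SYBR would add them to the total without the gel or Sanger trace giving it away. With an untested assay, I would regard the numbers as possibly inflated until I had deep-sequenced the products and compared them with clean wells.

Here the MiSeq reads already answer that question. They come from this assay in this aquifer, they span high, low and background wells, and nearly all are target. I have no reason to repeat that work or discount the counts.

I will check the standard curve, blanks, melt curves and inhibition controls as usual. Then I will convert copies per reaction to copies per litre using the template, elution and filtered volumes, and compare the plume with the two upgradient wells. Values clearly above that background, allowing for replicate scatter, go into the report as enrichment.

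I will cite the existing validation and describe the result as potential for anaerobic degradation, since a gene count does not measure activity.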